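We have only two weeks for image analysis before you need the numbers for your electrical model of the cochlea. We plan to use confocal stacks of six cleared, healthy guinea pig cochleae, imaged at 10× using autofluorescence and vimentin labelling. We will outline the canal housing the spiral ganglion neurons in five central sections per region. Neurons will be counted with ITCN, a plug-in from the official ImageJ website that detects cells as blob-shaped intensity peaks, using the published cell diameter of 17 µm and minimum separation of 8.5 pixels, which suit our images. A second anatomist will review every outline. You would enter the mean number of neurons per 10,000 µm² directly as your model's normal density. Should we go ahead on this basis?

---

The model will take this density as an absolute value, so any consistent counting error passes straight into it. Does one intensity peak really mean one neuron here? Autofluorescence comes from many structures, and vimentin labels satellite cells, Schwann cells and connective tissue. ITCN has no knowledge of cell identity. It can count a bright patch of glia or fibers, split a neuron whose cytoplasm surrounds a darker nucleus, or miss a dim one. Suitable diameter and spacing settings reduce these errors without ensuring that they cancel.

How much could that matter? Suppose a field holds 100 neurons and 200 other bright features. Accepting just a tenth of those features adds twenty false neurons, while missing a tenth of the real ones subtracts ten. The balance could tip either way with contrast and depth. Six cochleae processed alike would share the bias, giving a tight mean around the wrong value. The second anatomist would not catch it, because that review concerns the outlines.

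Are the outlines themselves a worry? A two-micrometer error around a canal of 100 micrometers radius changes its area by about four percent. The bony boundary is distinct and independently checked, so I can set that aside.

What about treating a section as a true plane? A 17 µm cell appears across a range of depths, so the count represents a slab roughly as thick as the cell plus the optical section. Clearing can also alter dimensions, and ten percent linear shrinkage raises areal density by about 23 percent. These affect how the number maps onto the model's geometry.

I would not enter the raw mean directly. I think a material bias is likely, though I cannot tell its size or direction. Spend two days counting neurons by hand, blind, in a subset spanning every cochlea and region, then correct or replace ITCN accordingly. Then convert that validated density to the model's slab thickness and tissue scale. Both steps should fit within the two weeks.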